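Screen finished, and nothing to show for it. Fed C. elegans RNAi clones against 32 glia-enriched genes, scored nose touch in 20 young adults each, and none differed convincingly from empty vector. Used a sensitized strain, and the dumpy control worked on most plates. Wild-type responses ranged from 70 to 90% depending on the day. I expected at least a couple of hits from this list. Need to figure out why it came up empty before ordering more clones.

Most likely the screen could only detect large defects. Your baseline moves by 20 percentage points, and with one response from each of 20 animals, sampling alone gives a 95% margin of roughly 18 points. A clone that lowered responses from 80% to 65% would usually be missed. Replot each clone against its same-day control, then run a coded comparison of wild type, a nose-touch mutant such as glr-1, and a glial mutant such as delm-1. If those do not separate cleanly, fix the assay first. Aim for 30 animals on each of three days, with five well-spaced touches each and consistent thin lawns, treating plates as replicates.

Next is weak knockdown. The dumpy control shows that RNAi works in hypodermis, but says little about glia. Cross a glial GFP reporter into your strain, feed GFP RNAi and look for dimming. Check the genotype too, because strains sensitized through neuronal sid-1 expression can respond poorly in other tissues. If silencing is weak, try an eri-1; lin-15B background and feed for two generations. Repeat batches where the dumpy control failed, and sequence your priority clones.

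The third possibility is that rested animals do not need these genes for a single response. Glial functions such as ion buffering and transmitter clearance may only become limiting with repeated use. Try 20 touches at 10-second intervals, then retest after five minutes, comparing decline and recovery with empty vector. Normal early responses followed by diverging curves would reveal a defect your screen never tested.

I would hold the order, run the mutant and GFP checks, and then rescreen your best six to eight genes blind with the repeated-touch protocol. Favor those expressed in glia around the nose-touch neurons ASH and OLQ. If they remain negative, move to available null mutants, doubles for close paralogs, or another readout such as octanol avoidance or dye filling, since many glia-enriched genes will have no role in nose touch.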